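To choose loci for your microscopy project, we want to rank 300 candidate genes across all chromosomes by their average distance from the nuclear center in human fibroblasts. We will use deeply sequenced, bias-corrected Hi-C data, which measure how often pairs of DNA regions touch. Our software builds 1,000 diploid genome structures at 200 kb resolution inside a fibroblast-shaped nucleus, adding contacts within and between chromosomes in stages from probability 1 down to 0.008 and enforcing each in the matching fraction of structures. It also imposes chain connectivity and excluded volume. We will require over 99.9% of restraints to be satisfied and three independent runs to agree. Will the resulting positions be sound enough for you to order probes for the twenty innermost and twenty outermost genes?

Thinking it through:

Hi-C records which regions touch, so distance from the nuclear center has to emerge indirectly from packing. This works reasonably well in round nuclei, such as those of lymphoblastoid cells, where contacts between chromosomes draw active regions inward and all directions are equivalent. Fibroblast nuclei are flattened. A gene can lie against the upper or lower lamina and still be close to the center, while an active gene can sit far out toward the rim. The ranking therefore depends heavily on where whole chromosomes lie across the nucleus.

That information comes mainly from contacts between chromosomes, which are individually rare. A diploid genome at 200 kb has about 30,000 beads. If each touches a few beads from other chromosomes, a typical pair has a probability near 0.0001, far below the 0.008 cutoff. Most such contacts would never become restraints. Chromosomes could then be folded correctly but placed largely by excluded volume, the boundary and a small set of unusually strong contacts.

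The proposed checks would not reveal this. Sparse restraints can be satisfied by many wrong arrangements, and three runs sharing the same data and rules can agree on the same bias. Resolution is not a problem, because a 200 kb bead is tiny compared with the nucleus. Nor is population size, since averaging 1,000 structures cuts sampling error to about 3% of the spread between structures. Choosing the extremes protects against that random error, but not against misplaced chromosomes.

These positions alone are not a safe basis for ordering all forty probes. The checks clearly cannot establish accuracy, and there is a moderate to high risk of misassigning a meaningful share of the genes. Add fibroblast lamin B1 DamID data as restraints to anchor the structures to the envelope. Because envelope proximity still does not fix distance from the center, test about four genes from each predicted extreme, on different chromosomes, by three-dimensional FISH before ordering the rest.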